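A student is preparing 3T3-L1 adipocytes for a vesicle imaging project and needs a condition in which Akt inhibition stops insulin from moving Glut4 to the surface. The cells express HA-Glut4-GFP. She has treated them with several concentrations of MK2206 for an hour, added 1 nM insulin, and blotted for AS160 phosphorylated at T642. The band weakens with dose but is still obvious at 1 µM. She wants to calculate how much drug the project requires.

Dose sets phosphorylation P and insulin-driven translocation T. Inferring T from P assumes they vanish together, yet T can reach zero while P remains substantial. Erasing her band could therefore overdose the cells.

She must measure T itself. Surface HA/GFP comprises basal signal plus insulin's contribution, so subtraction isolates T, and normalizing gives:

Remaining fraction = (insulin with drug − drug alone)/(insulin with vehicle − vehicle alone).

She should take the lowest dose meeting a preset tolerance, say 10%, and confirm that MK2206-resistant Akt2-W80A restores translocation there. Laboratories' findings differ, so she should compare P and T herself.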